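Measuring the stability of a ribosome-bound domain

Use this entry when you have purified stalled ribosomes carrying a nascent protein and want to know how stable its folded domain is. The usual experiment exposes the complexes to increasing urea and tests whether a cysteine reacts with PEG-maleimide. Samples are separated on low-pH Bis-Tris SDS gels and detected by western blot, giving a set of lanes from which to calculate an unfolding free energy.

The chain on these gels is still attached to tRNA, and that species can carry a trace of its urea treatment through SDS. At intermediate concentrations it may run faster, so that the row of bands sags.

1. Choose a single cysteine that is buried in the fold and clear of the exit tunnel, so that labelling reports unfolding.
2. Incubate a urea series for at least two hours at 10 °C and leave it unlabelled. This locates peptidyl-tRNA without PEG adducts complicating the pattern.
3. After incubation, digest some of each sample with RNase A and load it beside the remainder. A level row at the free-chain position shows that the sag depends on tRNA and should not be called proteolysis, release or a folding transition. If the row is uneven, investigate incomplete digestion, protein breakdown and gel distortion.
4. Record the shift's size, its range and any recovery at high urea. The evidence covers one protein system on 12% gels at pH 5.7, and the mechanism is unknown.
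5. Equilibrate a matching series, label with 2 mM PEG-maleimide for ten minutes, and add excess DTT to stop the reaction.
6. Draw boxes separately in every lane, because a fixed row can miss moving bands. The shift need not harm the measurement while species stay resolved.
7. Calculate f = labelled/(labelled + unlabelled), using exposures in the linear range so that signal tracks amount.
8. Keep points below about 3 M unless you have verified that ribosomes remain intact above it. Surviving peptidyl-tRNA is no proof of this.
9. Fit f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT], for baseline a, amplitude b and midpoint C. The narrow range constrains the denaturant dependence m poorly, so assume the isolated domain's value. Report mC as the unfolding free energy.
10. Validate labelling against circular dichroism on the isolated domain. A complex with a very long linker should approach the same stability.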